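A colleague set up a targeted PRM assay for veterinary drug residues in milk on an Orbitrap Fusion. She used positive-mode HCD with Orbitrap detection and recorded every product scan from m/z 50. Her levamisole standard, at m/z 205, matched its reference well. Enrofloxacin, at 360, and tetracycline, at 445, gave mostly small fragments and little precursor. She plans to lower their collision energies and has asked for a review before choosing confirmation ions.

Reacquire the standards with a higher first mass before changing any energy. Use 50, 70, 85 and 100, with identical collision and ion filling settings, and read the absolute intensities of the precursors and large products. Anything that comes back was being lost to the scan range. This test matters because the effect has not appeared consistently across laboratories.

The reason for suspicion is that a Fusion can detect HCD fragments poorly beyond about five times the first mass. A start of 50, fine on a Q Exactive, then serves only to around 250. Levamisole fits inside that range, whereas tetracycline's product at 410 does not. The loss mimics excessive fragmentation, but gentler collisions would leave its cause untouched.

Dividing 410 by five gives 82, so 85 is the natural candidate for a shared setting. She should keep the lowest value that preserves her confirmation ions. If a small target needs products below 85, she can validate a separate scan from 50 for it. Energy tuning and a fresh comparison with the references come last.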